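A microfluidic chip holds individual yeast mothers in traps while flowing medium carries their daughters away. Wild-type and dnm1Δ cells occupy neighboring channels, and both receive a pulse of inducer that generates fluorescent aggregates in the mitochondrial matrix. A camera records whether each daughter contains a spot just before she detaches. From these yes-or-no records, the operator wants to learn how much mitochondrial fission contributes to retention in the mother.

A direct comparison of the channels could wrongly declare fission useless or harmful. To see why, consider how a positive daughter arises.

Suppose a mother holds n aggregates, each entering the bud independently with probability q. The chance of passing on at least one is then

P = 1 − (1 − q)ⁿ.

Fission followed by fusion appears to gather aggregates, so losing fission should raise n and therefore P. In dnm1Δ, however, continuing fusion builds nets that concentrate aggregates and lower n again. P can consequently match or fall below the wild-type value. Dividing by inherited mitochondrial volume cannot undo this, since it assumes evenly spread aggregates.

The nets must therefore be removed genetically. Delete DNM1 and then FZO1, an order that preserves mitochondrial DNA, and load this tubular strain as the test. Aggregates may still meet through its continuous matrix, so also load dnm1Δ mgm1Δ, whose matrix is thought to be interrupted. Confirm tubular shape and record n over time alongside P. A slower fall in n with higher P supports a role for remodeling, although both strains also lack fusion.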